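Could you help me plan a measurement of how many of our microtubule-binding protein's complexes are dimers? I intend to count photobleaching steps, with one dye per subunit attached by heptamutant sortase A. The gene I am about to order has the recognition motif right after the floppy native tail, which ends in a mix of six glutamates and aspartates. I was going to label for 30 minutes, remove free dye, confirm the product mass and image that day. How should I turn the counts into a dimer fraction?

Secure the labeling first. If a fraction p of subunits carries dye, only p² of dimers can show two steps, so poor ligation makes dimers look like monomers.

1. Before ordering, add a glycine ahead of the motif, and keep the standard one behind it. Your tail's acidic ending can hold ligation back even though it is floppy.
2. Set aside about four hours at room temperature to approach full labeling. Finishing in 30 minutes would probably take a ten-residue glycine-serine spacer.
3. Rehearse with your dye peptide at the concentration you can afford, taking half-hourly samples for four hours. My timings are thinly supported and assume triglycine in 200-fold excess, so yours may be longer.
4. Obtain p from deconvoluted intact mass areas as product over the total of product, substrate and hydrolyzed protein, grouping adducts with their parents. Stop at the plateau, and remeasure after cleanup.
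5. Verify microtubule binding against native protein.
6. For a monomer and dimer mixture, estimate dimers as D = two-step spots / p² and monomers as M = [one-step spots − 2p(1 − p)D] / p. Report D / (D + M), remembering that dark dyes bias it downward.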